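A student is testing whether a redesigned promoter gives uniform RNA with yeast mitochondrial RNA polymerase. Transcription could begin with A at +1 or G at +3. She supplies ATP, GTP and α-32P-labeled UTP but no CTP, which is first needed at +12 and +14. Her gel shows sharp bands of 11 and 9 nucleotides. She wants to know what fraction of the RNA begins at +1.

**Does the 11-mer prove initiation at +1?**

No. Misincorporation or traces of CTP can carry polymerase past +12. Length is stop position minus start position, so RNA starting at +3 and halting before +14 also has 11 nucleotides. For now, the +1 fraction lies between zero and its apparent value.

**Which experiment identifies that band?**

She should label with γ-32P GTP instead, which marks only the 5′ ends of +3 transcripts. She must skip phosphatase and include an inactive-polymerase control, since kinases can also transfer the label. A labeled 11-mer that depends on active polymerase reveals read-through. Labeling with γ-32P ATP alone would not exclude a mixture.

**How does she calculate the fraction?**

Let r be the 11-mer/9-mer signal ratio with γ-GTP. In a matched UTP-labeled reaction, let S be the 9-mer signal per labeled phosphate. Downstream RNA is D = S(1 + r). Upstream RNA is U = (11-mer signal − rSn)/m, where n and m count labeled phosphates in the read-through and upstream 11-mers. The fraction is U/(U + D), assuming similar turnover and negligible further read-through.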